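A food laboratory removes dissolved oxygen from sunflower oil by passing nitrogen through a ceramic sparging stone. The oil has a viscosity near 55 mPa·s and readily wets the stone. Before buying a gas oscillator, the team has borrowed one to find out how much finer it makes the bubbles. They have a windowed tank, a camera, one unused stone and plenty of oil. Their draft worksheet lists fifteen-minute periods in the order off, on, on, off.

Question 1. What is the most important change to the worksheet?

Answer. All the "off" periods used as controls must come before the oscillator first acts on the stone. Backward pulses probably draw oil into the pores and constrict them, so steady bubbles afterward may lose a quarter or more of their diameter, sometimes nearly half. That state can last half an hour, or possibly until the stone is dried. Counting the last period as a control would make the device seem less useful than it is.

Question 2. How should the team carry out the test?

Answer. They should begin with a clean, dry stone, set up using steady nitrogen and shut off the line to the tank while tuning the oscillator. After bubble size stabilizes, they take every control image, spanning about as much time as the oscillatory stage will need. Next they turn on oscillation, restore the same mean flow at the tank outlet, wait for stable sizes and take every treatment image.

Time permitting, they then follow steady bubbling for an hour or more, noting the time since switching. These images form a third condition and serve neither as controls nor as a drift correction. Each independent replicate requires draining, cleaning and drying the tank and stone, then confirming the original baseline. Images within one fill count only as repeated measurements.

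Question 3. What should they calculate, and how far can they trust it?

Answer. Call the number-mean diameters of the three stages S, O and P. The device's effect is 1 − O/S, and the lingering effect is 1 − P/S. The gap S − O should be clearly larger than the drift projected from the controls. On overlaid histograms, the third stage may look like a blend of the first two. A waiting period is adequate only if both its final mean and distribution match the baseline within scatter.

Support for this effect is limited to ionic liquids in sealed equipment, and viscosity alone cannot predict it in oil. The team should run another fill entirely on steady gas to check for changes with time, and interleave modes only if carryover proves negligible.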